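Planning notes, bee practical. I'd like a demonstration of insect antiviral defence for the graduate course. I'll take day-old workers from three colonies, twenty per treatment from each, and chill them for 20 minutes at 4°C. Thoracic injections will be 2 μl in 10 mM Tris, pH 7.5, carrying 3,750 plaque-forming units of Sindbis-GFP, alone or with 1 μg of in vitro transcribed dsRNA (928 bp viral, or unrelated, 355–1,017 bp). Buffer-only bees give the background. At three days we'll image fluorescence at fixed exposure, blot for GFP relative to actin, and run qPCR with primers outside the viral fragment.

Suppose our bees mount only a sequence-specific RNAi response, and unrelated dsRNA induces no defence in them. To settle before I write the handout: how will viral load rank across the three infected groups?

Dicer cuts long dsRNA into siRNAs that guide cleavage of matching RNA, so only the viral fragment can target Sindbis. Could dsRNA, as a polyanion, also hinder attachment? It would have to block much of the inoculum to leave a clear difference after three days of replication. It lacks the sulfates that make heparin a good competitor, and is diluted roughly tenfold in haemolymph and then cleared, so that is unlikely to alter the ranking.

The handout will predict that virus alone and virus plus unrelated dsRNA give similarly high loads, while viral dsRNA gives a much lower one. Imaging, blots and qPCR should agree, with buffer-only bees at background.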